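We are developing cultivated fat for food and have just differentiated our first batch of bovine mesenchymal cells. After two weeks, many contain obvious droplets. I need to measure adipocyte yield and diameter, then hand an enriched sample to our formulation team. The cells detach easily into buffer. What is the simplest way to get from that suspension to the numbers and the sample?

Find out where your adipocytes settle first, because simply skimming could badly understate yield. Cultures differ for unknown reasons: mouse ear mesenchymal adipocytes can float, while six-day OP9 adipocytes can pellet even when large. Neither predicts your bovine cells.

Take yield and diameters from a well-mixed, unspun portion. Spin the remainder softly, then compare the nucleated, lipid-filled cells in the upper and lower fractions with that portion before pouring anything away. Collect and wash a surface layer if one appears, remembering that adipocytes may remain below. For sunken adipocytes or a specified diameter range, use gentle size-based separation.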